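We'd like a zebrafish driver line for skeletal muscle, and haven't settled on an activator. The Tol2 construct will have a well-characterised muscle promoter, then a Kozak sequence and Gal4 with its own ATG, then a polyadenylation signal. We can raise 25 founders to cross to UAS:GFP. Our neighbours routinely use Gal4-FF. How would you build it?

A toned-down activator in a small screen does make me check how the protein will be produced. Weak activity can slip below detection when the protein is also scarce and tied to a partner. That probably explains why Gal4-FF can fail outright in gene traps where it has no start codon, and why Gal4-VP16 is preferred for those.

Your Gal4 has its own ATG, so it will be made as a free protein, and Gal4-FF works well in such constructs. Use it as your neighbours do. Inject about 25 pg of plasmid with 25 pg of transposase mRNA, raise your founders, and keep the families that give clean muscle fluorescence with UAS:GFP.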